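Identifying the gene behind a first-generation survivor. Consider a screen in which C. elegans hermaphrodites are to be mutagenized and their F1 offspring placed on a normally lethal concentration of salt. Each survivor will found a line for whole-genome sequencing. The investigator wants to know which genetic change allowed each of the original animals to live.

Rescuing a homozygous line need not explain its founder. Two recessive mutations can jointly produce a phenotype in a double heterozygote, and later generations can preserve only one. This loss, deduced from a lone isolate in worm iodide selection, remains an open possibility in salt screens.

Sequence the earliest descendants before backcrossing, and count heterozygous variants among the candidates. Make the leading allele afresh by CRISPR and assay one and two copies at the original salt concentration. A dominant allele protects with one copy. When two are required, search the early variants for a partner before closing the case.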